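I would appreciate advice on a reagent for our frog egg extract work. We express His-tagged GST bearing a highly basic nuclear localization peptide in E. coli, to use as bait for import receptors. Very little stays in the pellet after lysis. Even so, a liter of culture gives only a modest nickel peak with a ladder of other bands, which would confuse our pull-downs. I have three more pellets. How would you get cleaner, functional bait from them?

Eluates like yours arise when little target is captured, leaving the host proteins that bind nickel to dominate the peak. Fusions with basic peptides often run through the column despite being soluble. Tag masking, soluble aggregates and sticking to host proteins are possible reasons, none of them proven. Loading sooner or washing harder is unlikely to recover that material.

I would pretreat the crude lysate overnight with N-lauroylsarcosine, known as sarkosyl, which can markedly improve capture without unfolding the protein.

1. Break one pellet in 40 mM Tris pH 8.0, 500 mM NaCl and EDTA-free protease inhibitors. Reserve half for your current procedure.
2. Before spinning the rest, add 1 mL of 2% sarkosyl in that buffer per 9 mL of lysate.
3. Keep this 0.2% mixture gently rotating for 15–18 hours at room temperature. Do not move it to the cold room out of habit, as that variation is unvalidated.
4. Clarify for 45 minutes at 15,000 × g and 4°C. Pass the supernatant through a 0.45 µm filter followed by a 0.22 µm filter.
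5. Apply it to the column and wash with the Tris and salt buffer. Elute using a linear gradient into the same buffer plus 500 mM imidazole and 0.2% sarkosyl.
6. Remove the detergent by thorough dialysis, for example against 166 mM sodium bicarbonate pH 8.0 with 333 mM NaCl.

Experience is limited to a few proteins, so let the two halves decide. A Western blot should show less target escaping during loading and washing. Multiply total eluted protein by fractional purity to compare yields. After dialysis, check for aggregation by dynamic light scattering and compare GST activity per mole. Also confirm that the bait is full length, because clipping could remove your peptide. If that happens, test briefer or cooler treatment before using the other pellets.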